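Enzyme reporters are meant to reveal which proteins a bacterium delivers into host cells. I read that some proteins travel well only with the reporter at one particular end, and relatives can prefer opposite ends. The reporter possibly hides a signal or upsets folding, so a well-expressed fusion can score falsely negative.

Small secreted fungal proteins show a similar pattern. Two relatives can do the same job, yet an identical tag spares one and disables the other, which still reaches the right compartment. Nobody knows why. In neither case does a sensible design guarantee a working molecule.

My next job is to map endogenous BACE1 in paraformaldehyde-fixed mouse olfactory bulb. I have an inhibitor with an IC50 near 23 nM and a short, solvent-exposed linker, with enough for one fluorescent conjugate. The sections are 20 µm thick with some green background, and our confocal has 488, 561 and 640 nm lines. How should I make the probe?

I am building a fusion too, with the inhibitor as carrier and an equally large dye as its tag. Fluorescence, like expression, will prove only that the thing is there. If binding suffers, I will map BACE1 as absent.

With one attachment site I can't swap ends, so the dye is my variable, and its effect has to be looked up. Despite the exposed linker, the rhodamines Alexa488 and Alexa568 give IC50 values around 2 nM, and the cyanine Alexa647 around 300 nM, for unproven reasons. The latter stains live overexpressing cells but fails once they are fixed.

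I will therefore accept the green background and use Alexa488. I'll measure potency beside the parent, with probe-only wells, then titrate on the actual sections from 100 to 300 nM. The signal should vanish in knockout tissue and after preincubation with 2 µM unlabelled inhibitor.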